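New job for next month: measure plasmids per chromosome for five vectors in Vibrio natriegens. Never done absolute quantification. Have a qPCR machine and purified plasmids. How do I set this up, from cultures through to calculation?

Measure plasmid and chromosome targets in total DNA against standard curves.

1. Design 80 to 150 bp amplicons for shared backbone sequence and a single-copy gene near chromosome 1's terminus, since fast growth inflates origin copies.
2. Harvest three cultures per vector at matched OD, around 0.5, plus a plasmid-free control.
3. Boil washed cells for ten minutes and dilute 1:100, as columns can skew recovery.
4. Quantify linearised plasmid and purified chromosomal amplicon fluorometrically. Copies equal ng × 9.1 × 10^11 / length in bp.
5. Run triplicate SYBR reactions with tenfold standards from 10^7 to 10^2 copies and water blanks. Require 90 to 110% efficiency and single melt peaks.
6. Convert Cq to copies, then divide plasmid by chromosome.

Pilot two lysate dilutions first. If their ratios disagree, dilute further or use phenol-chloroform extraction.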